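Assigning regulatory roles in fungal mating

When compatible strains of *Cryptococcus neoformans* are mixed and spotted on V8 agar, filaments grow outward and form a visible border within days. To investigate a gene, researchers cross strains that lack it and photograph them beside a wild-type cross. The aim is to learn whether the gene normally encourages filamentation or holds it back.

The width of that border is an unsafe guide. A mutant freed from repression may produce filaments within roughly 8 hours and still be overtaken at the edge. A response that both begins and subsides early is a possible, unproven explanation.

Direction is better judged from onset and from uncrowded cells. Equal numbers of each partner are diluted and spread over a film of V8 agar on a slide. The right dilution separates interior cells while allowing wild type to filament. Slides are kept humid at 26°C, with cell counts and illumination matched, and examined near 8–9, 18 and 44 hours. The main measure is filaments divided by microcolonies in interior fields of comparable density.

A deletion that advances onset and raises this ratio identifies a repressor. One that delays onset and lowers it suggests a promoting gene. A thin border alone leaves the question open. Overexpression and pheromone time courses provide independent checks.

The evidence is largely qualitative and varies among laboratories, so investigators should run spots in parallel to test it in their strains.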